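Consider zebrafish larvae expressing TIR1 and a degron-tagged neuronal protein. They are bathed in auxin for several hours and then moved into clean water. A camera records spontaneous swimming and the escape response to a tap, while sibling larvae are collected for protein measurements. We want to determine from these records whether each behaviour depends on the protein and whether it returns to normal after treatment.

First measure each behaviour's onset time, T, under continuous auxin, staggering exposures so that larvae are tested at the same age. The reason follows from the order of events.

Let protein become low at time d. A behaviour carries on for a further lag L, specific to that behaviour and stage, so T = d + L.

Remove auxin at time P, and let protein remain low for a further time R, measured in siblings. Depletion lasts P + R − d. The behaviour is at risk when this exceeds L, which rearranges to T < P + R.

There are three cases. If T ≤ P, the defect is visible at removal. If T > P + R, it may never appear. If P < T < P + R, the behaviour looks normal at removal but may fail in clean water, even while the other recovers. Treating removal as the worst moment overlooks this case.

Hence record both behaviours at removal and 24 and 48 hours afterwards, with age-matched controls. The inequality is only a guide, since protein returns gradually and behaviours may need different amounts. For the same reason, a lasting defect with incomplete protein recovery does not prove irreversible damage.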